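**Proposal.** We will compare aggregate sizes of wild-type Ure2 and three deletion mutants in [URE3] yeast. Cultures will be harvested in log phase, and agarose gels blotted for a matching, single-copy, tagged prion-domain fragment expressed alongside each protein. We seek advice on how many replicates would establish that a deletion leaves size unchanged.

**Review.** Every culture contains a label that joins the structure under study. Such labels can reshape their targets, and replication repeats the distortion. A mitochondrial dye, for instance, can make plant mitochondria look elongated in every stained sample. Here the fragment might narrow a real size difference, making an important deletion seem dispensable.

This is only a suspicion for Ure2. With yeast Sup35, however, a tagged fragment can erase a deletion's effect even at single copy, with the native promoter and matching mutation.

The applicants should first compare fragment-free strains at matched protein levels, using a Ure2 antibody, and set replicate numbers from that variability. Any necessary tag belongs on full-length protein, accepted only if it preserves the direction and approximate size of the untagged difference.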